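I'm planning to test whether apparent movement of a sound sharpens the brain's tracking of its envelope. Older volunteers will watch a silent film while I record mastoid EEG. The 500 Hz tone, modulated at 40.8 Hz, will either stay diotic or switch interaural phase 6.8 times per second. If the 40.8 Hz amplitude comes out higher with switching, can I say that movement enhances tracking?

Best answer: Your claim would hang on knowing what a peak contains from where it sits. An instrument that sorts by one property lumps together everything alike in that property. Ribosome researchers face this when a cell-wall antibiotic produces particles, possibly from burst bacteria, that sediment with unfinished ribosomes and suggest an assembly defect.

In your spectrum, the response to the switches has harmonics at multiples of 6.8 Hz, including 40.8 Hz. You could report enhanced tracking when tracking hadn't changed at all.

So no, that result wouldn't establish it. A modest rise is what to expect with these settings, even though single phase changes can briefly suppress the response, and harmonic overlap may account for it. Compare any switching-only peaks at 34.0 and 47.6 Hz with the rise itself. Similar sizes make overlap plausible without proving it, because a periodically fluctuating envelope response also produces such neighbours. In that case, estimate tracking from diotic trials only. For a safer comparison across conditions, whether of tracking or recording quality, modulate at 81.6 Hz, where the harmonics have tailed off.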